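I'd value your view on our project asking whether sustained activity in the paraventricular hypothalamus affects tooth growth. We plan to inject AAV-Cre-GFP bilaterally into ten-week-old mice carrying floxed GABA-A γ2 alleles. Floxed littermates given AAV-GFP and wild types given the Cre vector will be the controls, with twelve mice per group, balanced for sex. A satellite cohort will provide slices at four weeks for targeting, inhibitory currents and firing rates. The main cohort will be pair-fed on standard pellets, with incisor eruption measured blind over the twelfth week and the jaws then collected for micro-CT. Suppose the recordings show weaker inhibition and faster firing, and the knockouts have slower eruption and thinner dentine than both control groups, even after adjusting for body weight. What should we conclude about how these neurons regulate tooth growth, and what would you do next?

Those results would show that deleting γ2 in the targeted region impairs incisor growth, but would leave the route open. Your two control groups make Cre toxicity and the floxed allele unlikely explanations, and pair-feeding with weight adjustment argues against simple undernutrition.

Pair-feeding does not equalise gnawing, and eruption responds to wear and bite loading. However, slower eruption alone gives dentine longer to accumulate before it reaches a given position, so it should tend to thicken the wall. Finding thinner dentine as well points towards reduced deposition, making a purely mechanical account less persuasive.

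Before tracing a route to the tooth, I would ask whether the manipulation is still doing at week twelve what it did at week four. Much of the scanned incisor forms after the recordings. Meanwhile the deletion is permanent, and neurons deprived of inhibition for months could adapt or suffer excitotoxic death. Death is only a possibility on these facts, but it would turn your intended activation into an ablation. The Cre-injected wild types test vector toxicity and cannot exclude damage caused by losing γ2.

For now, the result would show that the deletion affects tooth growth, and would not establish that paraventricular activity restrains it. I would examine brains from knockouts and both controls at about four, eight and twelve weeks, using cleaved caspase-3 staining and blind neuron counts. The counts should not depend on GFP, which only shows surviving transduced cells. Substantial loss would mean treating this as a possible lesion effect, while preserved numbers would justify testing late firing and downstream outputs.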